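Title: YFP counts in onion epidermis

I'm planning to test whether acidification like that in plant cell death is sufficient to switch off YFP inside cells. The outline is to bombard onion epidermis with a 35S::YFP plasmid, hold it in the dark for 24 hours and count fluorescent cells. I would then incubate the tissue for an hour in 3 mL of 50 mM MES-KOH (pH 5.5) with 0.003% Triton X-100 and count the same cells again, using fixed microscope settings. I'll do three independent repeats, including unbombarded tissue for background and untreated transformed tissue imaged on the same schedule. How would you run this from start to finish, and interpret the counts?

Let's start with the chromophore: protonation makes it dark under YFP excitation. Ordinary EYFP has a pKa near 6.5 to 7, so at pH 5.5 we expect roughly 90% or more of the signal to go. Venus and Citrine would dim less, so we should check the variant.

Could the buffer concentration do this by itself? We would need a quenching ion or severe osmotic stress. YFP is sensitive to chloride, but MES-KOH adds none, and bulky MES is not a comparable quencher. At roughly 60 mOsm it won't plasmolyse onion cells either, so we can dismiss that.

Could Triton let YFP escape? At 0.003% we are about fivefold below its critical micelle concentration, so extensive protein loss is unlikely. Returning the tissue to neutral pH will check this, since leaked protein cannot come back.

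So we bombard, keep the peels moist and dark for 24 hours, then map and count fluorescent cells at unsaturated settings, with a threshold set from unbombarded tissue. We submerge them in the 3 mL for an hour and recount the same cells, recording intensity too. Alongside the untreated peels, we can run a set at pH 7 with the same Triton, then finish by moving the acidified peels to neutral buffer. We expect most acidified cells to fall below threshold, controls to stay bright and fluorescence to return on neutralisation. Expressed as the fraction still fluorescent in each repeat, that shows acidification is sufficient to switch off intracellular YFP, without implying that the dark cells have died.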